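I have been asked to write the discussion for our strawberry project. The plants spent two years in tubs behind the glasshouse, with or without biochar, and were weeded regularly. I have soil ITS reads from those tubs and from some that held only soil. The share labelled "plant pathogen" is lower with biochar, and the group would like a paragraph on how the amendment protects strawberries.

First I need to know whose pathogens these are. The label covers fungi attacking any plant, so one moss parasite could supply most of the drop. Weeding leaves moss behind, and absence from soil-only tubs wouldn't identify the host, since shade and moisture differ there too.

I'll rank variants by their contribution to the difference, look up the leaders' hosts, and refit without the dominant one and any specialists on other plants, reporting both estimates. Protection becomes worth testing if the drop lies in fungi that plausibly infect strawberry.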